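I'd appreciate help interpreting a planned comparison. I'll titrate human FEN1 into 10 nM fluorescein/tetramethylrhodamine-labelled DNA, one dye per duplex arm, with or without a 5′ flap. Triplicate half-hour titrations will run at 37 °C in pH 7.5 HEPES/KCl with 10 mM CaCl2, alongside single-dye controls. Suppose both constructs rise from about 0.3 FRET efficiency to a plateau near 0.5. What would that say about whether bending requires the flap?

Let's follow the DNA from the free state to the final FRET value. We start with two duplex arms whose dyes give an efficiency of 0.3. If FEN1 binds and kinks the junction, the dyes approach each other. With an unchanged Förster radius, reaching 0.5 means roughly a 13% shorter separation, which is reasonable for bending. Unbound DNA dilutes that change early in the titration, but little binding-competent DNA remains free at the plateau.

Once bound, could the DNA become product, so that we are really watching cleaved molecules? We have excess nuclease for half an hour at 37 °C, and a rate of roughly 0.01 per minute would convert a quarter of it. However, calcium supports FEN1 binding without supporting appreciable hydrolysis, and at 10 mM it will outcompete trace magnesium. We therefore expect intact substrate throughout. A denaturing gel of the endpoint would confirm that, but cleavage is an unlikely explanation.

Next we follow the excitation energy. Bound protein could quench fluorescein or brighten tetramethylrhodamine without moving either arm. To mimic this rise in a donor-based measurement, it would have to remove nearly 30% of the donor emission. Our single-dye controls would readily reveal an effect that large and let us correct smaller ones.

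With those controls flat or corrected for, we conclude that FEN1 does not need the 5′ flap to bend this DNA. Both constructs reach a similar average dye separation, consistent with a similar bent complex formed through contacts with the duplex arms and junction. The flap could still affect affinity, which we would look for in the titration midpoints, remembering that dissociation constants well below our 10 nM DNA concentration will be hard to distinguish.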